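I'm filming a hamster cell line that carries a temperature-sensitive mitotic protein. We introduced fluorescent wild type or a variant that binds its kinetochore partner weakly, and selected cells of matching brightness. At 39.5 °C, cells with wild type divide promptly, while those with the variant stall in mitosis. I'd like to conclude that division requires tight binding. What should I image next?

Film the same constructs at 39.5 °C after depleting the endogenous protein with an siRNA that spares them. Verify depletion on a blot resolving both products. The heat-inactivated protein may still occupy the partner and exclude your weak binder, however well brightness matches. Recovery specific to that variant suggests competition, whereas continued stalling indicates its own defect. If the protein self-associates, also refilm variants that rescued, since endogenous subunits can mask faults. Experience differs between laboratories, so run depleted and undepleted cells side by side.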